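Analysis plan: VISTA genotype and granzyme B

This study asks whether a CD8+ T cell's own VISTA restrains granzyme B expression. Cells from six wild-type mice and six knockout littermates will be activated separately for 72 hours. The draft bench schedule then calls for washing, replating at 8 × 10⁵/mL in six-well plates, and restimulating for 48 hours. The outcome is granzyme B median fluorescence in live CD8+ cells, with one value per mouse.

The replating concentration is only about a quarter of the roughly 3 × 10⁶/mL that activated mouse CD8+ cells need to retain surface VISTA. Wild-type cells would probably resemble knockouts at the surface within a day, biasing a straightforward genotype comparison toward no difference.

**Amendment.** Both genotypes will be replated at one shared density, provisionally 3 × 10⁶ live cells/mL, in 96-well plates at 200 µL per well. Feeding will use partial exchanges that leave the volume unchanged.

**Calibration.** Support for this value is limited to one laboratory. A preliminary series at 0.5, 1, 2, 3 and 5 × 10⁶/mL will identify the lowest density sustaining expression and viability for 48 hours.

**Validity check.** Companion wells will be stained for VISTA before replating and at 24 and 48 hours, with knockouts defining background.

**Comparison.** Log granzyme B fluorescence will be compared by Welch's t-test, with a confidence interval. If wild-type cells have lost VISTA, a null result will be reported as uninformative, and the loss will not be assumed to reflect activation.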